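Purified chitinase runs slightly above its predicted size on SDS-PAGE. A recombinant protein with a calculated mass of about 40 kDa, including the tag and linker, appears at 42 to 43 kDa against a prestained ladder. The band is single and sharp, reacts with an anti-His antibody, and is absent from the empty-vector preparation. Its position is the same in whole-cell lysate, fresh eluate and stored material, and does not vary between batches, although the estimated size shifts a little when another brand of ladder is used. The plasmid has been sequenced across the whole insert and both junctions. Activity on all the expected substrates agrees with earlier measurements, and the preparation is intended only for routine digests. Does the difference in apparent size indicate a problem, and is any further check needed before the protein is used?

The difference does not indicate a problem, and no further check is needed before using the protein for routine digests.

SDS-PAGE generally estimates mass to within about 5 to 10%, and a difference of 2 to 3 kDa at 40 kDa falls in that range. Migration depends on charge and SDS binding as well as length, and His tags and linkers often slow a protein slightly. Prestained markers are also approximate because the dye alters their mobility, which explains the shift between brands.

The sequencing, anti-His signal, empty-vector control and expected activity together establish the protein's identity, while the sharp, unchanging band shows no sign of degradation.

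Use the calculated mass, including tag and linker, for molar concentrations, and record the apparent size with the ladder brand as a reference for future batches.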